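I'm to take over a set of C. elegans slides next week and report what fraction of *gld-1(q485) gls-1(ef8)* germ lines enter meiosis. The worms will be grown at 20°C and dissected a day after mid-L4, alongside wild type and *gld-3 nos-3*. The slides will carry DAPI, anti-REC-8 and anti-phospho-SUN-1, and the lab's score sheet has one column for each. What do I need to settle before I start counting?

The genotype makes me pause, since this is the strain whose germ cells enter meiosis without detectable HIM-3. Anyone who requires that stain for a positive call ends up with a false block. But HIM-3 appears nowhere on our slides or score sheet. My calls will rest on phospho-SUN-1, REC-8 and nuclear shape, all of which show entry in these animals. Whatever lies behind the lost signal, it has no way into my count, and I have nothing to add to the protocol.

So I'll read each gonad in the normal way, starting at the distal tip. I'm looking for nucleoplasmic REC-8 to fade, though not necessarily to nothing, and for crescents to appear. When a zone of phospho-SUN-1-positive nuclei comes with that change, I'll tick "entered". Lone bright nuclei won't earn a tick. I'll tick "blocked" only for nucleoplasmic REC-8 throughout, with no meiotic shapes or marker signal.

The planned wild-type and *gld-3 nos-3* slides give me my positive and negative references. I'll use the sheet as it stands and report entered gonads over gonads scored.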